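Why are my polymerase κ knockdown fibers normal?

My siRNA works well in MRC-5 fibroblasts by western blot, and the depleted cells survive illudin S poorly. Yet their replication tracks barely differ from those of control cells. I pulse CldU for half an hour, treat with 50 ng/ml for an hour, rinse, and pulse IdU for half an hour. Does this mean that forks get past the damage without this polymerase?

**Best answer:** You probably looked too soon. This compound has to be metabolically activated, and fork slowing emerges over the hours following the rinse. Leave your CldU and treatment steps alone, but insert roughly three hours in fresh, unlabeled medium ahead of IdU.

That matters more than getting connected two-color fibers. Collect lengths for each color independently, and compare the IdU median with the CldU median. Vehicle dishes given the same pause should yield ratios around one. The timing is not well established across lines, so try zero, one and three hours before ruling out a role.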